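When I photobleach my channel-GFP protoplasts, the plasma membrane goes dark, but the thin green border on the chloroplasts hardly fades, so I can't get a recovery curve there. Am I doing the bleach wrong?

Probably not, since the plasma membrane bleaches properly. The border is most likely chloroplast autofluorescence, which can mimic an envelope outline at standard GFP settings.

1. Image untransfected protoplasts at identical settings. If they have the border too, it is background and there is no recovery to measure.

2. Try 482 nm excitation and 525 to 542 nm detection, adjusting for your microscope. A border that vanishes while the plasma membrane stays bright is autofluorescence.

3. If it persists, check that its lifetime or spectrum matches the plasma membrane GFP. If so, it could be ER wrapped around the chloroplasts and refilling during the bleach. Bleach a whole chloroplast and its surroundings at full 488 nm power, image immediately, and compare with an ER marker.

For plasma membrane curves, choose a stretch away from chloroplasts and correct for fading against an unbleached region.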